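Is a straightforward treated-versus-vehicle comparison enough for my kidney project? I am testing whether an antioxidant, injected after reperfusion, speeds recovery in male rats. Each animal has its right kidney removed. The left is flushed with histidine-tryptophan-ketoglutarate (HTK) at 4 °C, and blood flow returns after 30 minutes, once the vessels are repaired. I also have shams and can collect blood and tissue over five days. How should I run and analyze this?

Yes, the ordinary comparison is right.

The worry in brief flushed ischemia arises when the fluid is saline. Cold saline can leave a rat kidney more injured, and for longer, than warm clamping alone, so it makes a misleading "protected" control. It is similarly damaging at 4 and 15 °C. You are using a preservation solution at 4 °C, which is already the recommended flush, and both arms receive it. Keep your protocol and proceed as follows.

1. Run a pilot to estimate the standard deviation, s, of your primary outcome, such as day 3 creatinine. Choose the smallest difference, d, worth detecting.
2. Use about 16(s/d)² + 1 rats per arm for 80% power at two-sided α = 0.05. If d equals s, that is 17. Add animals for losses and earlier tissue collections.
3. Randomize to antioxidant or vehicle, and keep the surgeon blinded. Hold flush volume, pressure, ischemia time and vessel repair constant.
4. Measure creatinine and urea at baseline and on days 1, 3 and 5.
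5. Have a blinded reader score tubular necrosis on those postoperative days, using separate animals for each collection.
6. Confirm that shams stay normal, allowing for any effect of removing one kidney.
7. Compare the arms on your primary outcome with a two-sided test, and report the difference with its confidence interval. Analyze the serial blood values with a model that accounts for repeated measurements.

You can read a difference between arms as the antioxidant's effect in this model. It will not tell you whether HTK is better than leaving the kidney unflushed, but your question does not depend on that.

The evidence on flush fluids comes from small groups of male rats without transplantation, and other laboratories report mixed results. Use your pilot to check the injury and recovery that HTK gives in your hands.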